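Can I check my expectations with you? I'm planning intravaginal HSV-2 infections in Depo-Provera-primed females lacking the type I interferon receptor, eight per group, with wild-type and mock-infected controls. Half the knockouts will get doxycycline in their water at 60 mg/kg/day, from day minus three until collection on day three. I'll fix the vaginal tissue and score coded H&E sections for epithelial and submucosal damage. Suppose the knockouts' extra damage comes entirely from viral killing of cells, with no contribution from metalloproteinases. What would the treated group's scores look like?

I'll picture this from an epithelial cell in a knockout mouse. Progestin has left its layer thin, and doxycycline has been arriving for three days when the virus lands. The cell cannot respond to type I interferon, so it makes virus, dies and passes the infection to its neighbours. By day three there have been several rounds of this. If metalloproteinases contribute nothing, inhibiting them spares none of those cells.

Could doxycycline protect the cell some other way? It can slow mitochondrial translation and dampen inflammation, but this dose in drinking water should give plasma levels of very roughly a microgram per millilitre or less. To lower the scores, it would need to cut viral spread or killing substantially, and I wouldn't expect that at this exposure. It might trim the infiltrate, which matters if inflammation is part of your score, but the ulcers and necrosis would remain.

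I also wonder about the bacteria living above that cell. Six days of antibiotic will alter the vaginal and gut flora, which can influence antiviral defence. However, these mice already lack a major early defence and are receiving a direct inoculum, so I'd expect any shift to be modest beside the genotype effect, and not necessarily protective.

Under your supposition, then, I'd expect the treated knockouts to score about the same as the untreated knockouts for both epithelial and submucosal damage, with both above infected wild types and the mocks near baseline. Staining adjacent sections for HSV antigen should show similarly extensive infection in both knockout groups, with the damage tracking it. I'd also record water intake, since poor drinking could give the same null result through underdosing. A clear fall in damage with unchanged viral load would argue against your supposition.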